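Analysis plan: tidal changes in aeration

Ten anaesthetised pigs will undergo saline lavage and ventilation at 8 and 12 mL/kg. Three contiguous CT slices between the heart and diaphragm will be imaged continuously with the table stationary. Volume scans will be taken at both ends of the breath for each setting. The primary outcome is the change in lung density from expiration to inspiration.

Uncorrected falls will be treated as probably conservative. Porcine lung here typically gains about 3 HU per millimetre towards the hila, so inspiration brings denser tissue into view and conceals some aeration.

We will also report observed change − g × d, taking changes as inspiration minus expiration. Here g is the cranial density slope across the inspiratory dynamic slices, excluding large vessels and bronchi, and d is mean caudal displacement from deformable volume registration. Because laboratories disagree and the correction lacks direct validation, we will verify the slope's sign and compare tracked-tissue with fixed-plane changes in the volumes.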